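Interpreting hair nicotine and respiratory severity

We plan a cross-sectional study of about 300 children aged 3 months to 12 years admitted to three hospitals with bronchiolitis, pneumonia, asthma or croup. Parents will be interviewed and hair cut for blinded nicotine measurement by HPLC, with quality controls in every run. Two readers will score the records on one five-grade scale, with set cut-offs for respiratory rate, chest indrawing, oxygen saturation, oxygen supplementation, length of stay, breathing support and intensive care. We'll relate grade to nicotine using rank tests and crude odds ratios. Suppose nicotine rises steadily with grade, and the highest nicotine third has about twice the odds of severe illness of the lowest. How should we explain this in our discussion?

Let's draw the arrow we would like, from smoke to worse illness, and then ask what else points at both ends. With children from 3 months to 12 years, the obvious candidate is age. Infants spend much of the day indoors, held close to their carers, and breathe more air for their size. We would therefore expect them to carry more hair nicotine than schoolchildren from similar homes.

Now we look at the scale. A respiratory rate of 40 can be normal in an infant and is alarming at ten years, so fixed cut-offs push infants upwards. Their compliant chests also draw in more readily. Diagnosis follows age too: infants with bronchiolitis often need days of oxygen, while older children with asthma or croup often go home quickly. Blinding and two readers cannot remove any of this.

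Could it be large enough? As an illustration, let's make 60% of the top nicotine third infants, against 20% of the bottom third, with severe grades in 50% of infants and 15% of older children. We get 36% versus 22% severe, an odds ratio of about two, with no smoke effect whatever. Those differences are plausible here, and they would also produce a steady gradient. Deprivation and hospital practice could add to it, although age is built most directly into the design.

So we should not explain the crude result as smoke worsening illness. We should rescore respiratory rate against age norms, fit an ordinal model with age as a flexible continuous term, diagnosis, hospital and deprivation, and check the trend within bronchiolitis and the other diagnoses. We should expect the association to shrink, possibly to nothing. Until then, our discussion can say that higher nicotine accompanied higher grades, but that younger age and diagnostic mix could account for this. Only an association surviving those analyses would support a contribution from smoke.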